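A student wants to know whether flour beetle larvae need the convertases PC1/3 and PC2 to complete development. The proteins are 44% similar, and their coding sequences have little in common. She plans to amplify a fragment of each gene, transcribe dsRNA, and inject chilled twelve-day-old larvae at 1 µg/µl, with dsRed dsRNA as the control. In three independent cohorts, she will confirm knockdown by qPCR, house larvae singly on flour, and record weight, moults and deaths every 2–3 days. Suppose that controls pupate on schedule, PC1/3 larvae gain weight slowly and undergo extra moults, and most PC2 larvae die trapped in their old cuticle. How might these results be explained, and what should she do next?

The obvious reading is that both enzymes are needed for normal development, in different ways. Convertases cut peptide hormones from their precursors. Slow growth after PC1/3 knockdown suggests poor processing of feeding or insulin-like signals, with extra moults because larvae remain too small to pupate. PC2 larvae begin moulting but cannot escape, suggesting a shortage of the peptides that drive shedding, such as ecdysis-triggering hormone or eclosion hormone.

Could the dsRNA be silencing something else? That would require a close match of roughly 20 bases or more to another transcript, with enough silencing to cause these particular defects. Cross-silencing between the two convertases is unlikely, since their coding sequences share little and their phenotypes differ. A chance match elsewhere would be unlikely to mimic a hormone-processing failure so closely, and dsRed controls for injection and general dsRNA effects.

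She should next confirm with non-overlapping fragments, measure feeding, and compare mature peptides by mass spectrometry. With knockdown verified in three cohorts, the straightforward reading holds: PC1/3 supports larval growth, and PC2 is required for ecdysis.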